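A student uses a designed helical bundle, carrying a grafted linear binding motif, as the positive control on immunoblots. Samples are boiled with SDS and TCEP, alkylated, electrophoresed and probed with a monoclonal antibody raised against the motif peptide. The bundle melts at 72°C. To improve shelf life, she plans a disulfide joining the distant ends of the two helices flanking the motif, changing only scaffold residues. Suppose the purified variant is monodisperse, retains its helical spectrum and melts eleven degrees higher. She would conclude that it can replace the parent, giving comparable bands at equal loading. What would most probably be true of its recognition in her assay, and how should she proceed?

The obvious worry is that tying the flanking helices together could hold the motif in a shape that an antibody raised against the free peptide recognises poorly. That would matter in a native binding assay, so the question is whether the constraint survives to the membrane. Her samples are boiled in SDS with TCEP, which should open the disulfide, and alkylation then prevents it from reforming. The antibody should therefore meet an uncrosslinked chain with the same motif sequence as the parent.

Could the extra stability let the variant resist that treatment? A melting temperature of 83°C is still below boiling even without detergent, and the gain presumably comes mostly from the bond she is reducing. Designed bundles can partly refold as SDS is removed during transfer, but the parent has that opportunity too. With its cysteines capped, the variant has no obvious reason to refold better and hide the motif more effectively.

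The remaining chemical difference is two alkylated cysteines. They sit at the far ends of the helices, away from the linear epitope, so they are unlikely to remove an antibody contact. Their small mass should scarcely affect migration, transfer or membrane retention. Mispaired cysteines could produce oligomers in the stock, but the preparation is monodisperse, and reduction would separate disulfide-linked chains anyway.

So the feature that distinguishes the proteins in storage is removed before they are compared on the blot. I would expect, with fairly high confidence, comparable recognition and band intensity at equal loading. She should go ahead and use the variant as her positive control, with her usual sample preparation.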